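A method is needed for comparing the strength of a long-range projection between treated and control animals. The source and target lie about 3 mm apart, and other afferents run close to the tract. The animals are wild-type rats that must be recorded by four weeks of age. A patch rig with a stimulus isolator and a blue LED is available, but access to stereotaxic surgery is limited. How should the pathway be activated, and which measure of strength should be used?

I would use ChR2 expressed in the source, and compare input-output curves of monosynaptic EPSCs. Electrical stimulation would recruit the neighboring afferents, and a 3 mm tract is hard to keep intact in a slice, whereas ChR2 terminals still respond when severed.

Limited stereotaxic access need not prevent this. Pups can be injected at P1–P2 under cold anesthesia with a glass pipette and a simple head mold, a whole litter per session, once your animal protocol covers it. Use 50–100 nl of AAV9-hSyn-ChR2(H134R)-EYFP at about 5 × 10¹² vg/ml, which leaves over three weeks for expression. Practice with dye first. For a small or deep source, book one stereotaxic session at about P7 instead.

For the comparison:

- Record at −70 mV with a cesium internal, giving 1–2 ms flashes every 20 seconds at five or six measured powers. Confirm direct input with 1 µM TTX plus 100 µM 4-AP.
- Report the fraction of cells responding alongside amplitude.
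- Use one virus lot and expression interval, quantify labeling, and exclude misplaced injections blind to treatment, because amplitude also reflects expression.
- Add measures less dependent on expression. AMPA/NMDA ratio and quantal amplitude, with 2–4 mM strontium replacing calcium, test for postsynaptic changes. Paired-pulse ratio suggests presynaptic changes, although ChR2 can distort it.

Start with six to eight rats per group across several litters, sample about five cells each, and treat the animal as the experimental unit.

If injections are impossible, cut angled slices that preserve the tract and stimulate within the source, checking with local glutamate puffs that its neurons drive the target. In a laminated target, field EPSP slope against fiber volley amplitude is then a good measure, though it cannot establish which axons were recruited.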